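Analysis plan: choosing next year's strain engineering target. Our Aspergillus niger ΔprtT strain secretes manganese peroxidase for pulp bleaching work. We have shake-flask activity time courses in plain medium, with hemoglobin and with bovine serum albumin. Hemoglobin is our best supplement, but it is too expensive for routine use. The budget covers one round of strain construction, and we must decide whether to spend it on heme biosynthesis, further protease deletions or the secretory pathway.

The existing data cannot settle this choice. Albumin reproduces little of hemoglobin's benefit, which can falsely suggest heme limitation. Heme-free soy protein or skim milk can reproduce all of it, even without prtT, while hemin may do nothing.

We will first grow cultures with 5 g/L soy protein or 7.5 g/L skim milk, both from autoclaved stocks. Controls will receive filtered hemoglobin at matching protein doses, fresh hemin, soy plus hemin, or no supplement. All will contain 5 g/L casamino acids and be assayed daily for four days.

For each day, we will use blank-corrected activities to calculate (soy or milk − unsupplemented)/(hemoglobin − unsupplemented).

A value near or above one will direct the budget toward proteolysis and secretion, with vsm1 disruption as a candidate for a modest gain. Heme biosynthesis will take priority only if hemin helps, alone or with protein. Protection from proteases is an unproven explanation, so we will check enzyme survival in cell-free spent medium, with and without inhibitors, before choosing deletions.

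Because findings differ among laboratories, construction will wait for these checks in our strain.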